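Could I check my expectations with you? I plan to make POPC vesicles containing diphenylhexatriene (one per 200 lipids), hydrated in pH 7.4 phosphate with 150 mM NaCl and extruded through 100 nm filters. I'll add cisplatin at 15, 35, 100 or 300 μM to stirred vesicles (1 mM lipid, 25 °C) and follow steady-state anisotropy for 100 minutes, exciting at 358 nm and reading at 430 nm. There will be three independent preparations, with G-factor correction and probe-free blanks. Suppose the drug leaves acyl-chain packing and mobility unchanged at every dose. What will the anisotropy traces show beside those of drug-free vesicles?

Let's start with what the instrument sees. Anisotropy reports how far diphenylhexatriene (DPH) turns between absorbing and emitting a photon, so it depends on chain order, rotational speed and fluorescence lifetime. POPC is fluid at 25 °C, and we expect roughly 0.10 to 0.13. With the chains unchanged, cisplatin would have to alter the lifetime or the optics to move that number.

Could platinum quench the probe? A shorter lifetime leaves less time to rotate, which would raise anisotropy and look like stiffening. To gain 0.01, we would need to cut the lifetime by roughly 15%. Let's be generous and allow diffusion-limited quenching at 10^10 per molar per second, a 10 ns lifetime and the full 300 μM. That gives about 3% shortening, or roughly 0.002 in anisotropy. The real effect should be smaller, because DPH is buried among the chains and cisplatin partitions poorly into them. Could binding concentrate it there? The 150 mM chloride suppresses formation of the reactive aquated species, and zwitterionic POPC offers little attraction, so substantial accumulation is unlikely.

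Now let's take the optics. Cisplatin absorbs weakly at 358 nm, giving roughly 0.01 absorbance per centimetre at the top dose, and less at 430 nm. That dims both polarizations equally and cancels in the ratio. Vesicle scattering can depolarize the light slightly, but it is shared by all samples, and the blanks remove the stray scattered signal. We would need drug-induced aggregation to create a difference, and there is little to drive it in this buffer.

So we expect essentially flat traces lying on top of the drug-free ones at 15, 35, 100 and 300 μM throughout the 100 minutes. They should agree within measurement noise of a few thousandths, with no trend by dose and any slight drift shared by the controls.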